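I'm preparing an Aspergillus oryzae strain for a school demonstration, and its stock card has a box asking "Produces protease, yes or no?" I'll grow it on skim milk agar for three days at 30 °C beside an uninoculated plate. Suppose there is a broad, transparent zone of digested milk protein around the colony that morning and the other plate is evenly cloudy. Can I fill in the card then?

Yes, score it that morning. A. oryzae can cover its own halo at 30 °C, which matters when clearing is absent or too narrow to read. In those cases, a week at 4 °C is one workable way to make it readable.

You describe plain proteolysis outside the colony, and your card asks only whether the strain makes protease. Refrigeration would add seven days without changing that answer. Photograph the plate next to the uninoculated control, note the medium, temperature and age, and write "yes" in the box.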